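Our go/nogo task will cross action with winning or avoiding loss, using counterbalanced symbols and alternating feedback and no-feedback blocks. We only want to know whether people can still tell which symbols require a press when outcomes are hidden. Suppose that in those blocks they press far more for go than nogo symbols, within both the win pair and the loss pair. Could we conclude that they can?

Testing with results hidden can change the behaviour being tested. Here it tends to lower pressing mainly for loss cues, perhaps through caution or reduced perceived control, and so enlarges measured Pavlovian bias. That may well happen in your participants.

To mislead you, however, it needs a comparison across valences or block types. Yours is within both, and a reluctance shared by two loss symbols can't create a preference for pressing the correct one. So yes, your conclusion would hold. Report the go minus nogo difference in press rate for each pair, with its confidence interval.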